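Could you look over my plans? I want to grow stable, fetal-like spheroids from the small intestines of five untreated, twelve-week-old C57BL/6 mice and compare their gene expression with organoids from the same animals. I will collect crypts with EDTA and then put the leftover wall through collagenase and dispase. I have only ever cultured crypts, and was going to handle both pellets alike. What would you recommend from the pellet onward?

Keep your crypt routine, but let the digested cells attach before you cover them. Mixed directly into gel, with or without an underlay, they would probably give you only one or two pairs. With attachment first, expect most or all five.

Set 150–200 µL Matrigel in each well of a 24-well plate. Spread the washed cells over it in 250 µL liquid EGF/Noggin/R-spondin (ENR) medium and leave them for an hour at 37°C in 5% CO2. Gently aspirate, overlay with 100–150 µL Matrigel, let it set, and add 500 µL ENR containing 10 µM Y-27632.

Move to Advanced DMEM/F12 with antimicrobials after 48 hours, feeding on alternate days. Clear cysts should appear around day six. Passage them into ordinary domes, and confirm that they keep growing without mesenchyme or added growth factors.

This advantage is known from just one laboratory, so put part of your first digest in domes as a check. When you compare expression, remember that differences may reflect cell origin and medium as well as cell state.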